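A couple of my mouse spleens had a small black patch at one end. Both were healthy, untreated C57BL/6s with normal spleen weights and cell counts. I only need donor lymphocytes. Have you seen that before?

That sounds like splenic melanosis, a well-recognised, harmless finding in C57BL/6 and other pigmented mice. Melanin-containing cells collect in the capsule and trabeculae, typically making a flat black patch at one pole. With healthy animals, normal spleen weights and normal counts, I'd use them as donors.

Process the spleens as usual. You can snip off the dark end if you like, but there's no need. Mash through a 70 µm strainer, lyse the red cells if your protocol calls for it, wash and check viability. A few dark specks on the strainer or in the pellet wouldn't worry me.

The main lookalike is a small haemorrhage or patch of congestion, which tends to be dark red or purple rather than charcoal black. That can simply be trimmed off too. I'd only set a donor aside if the patch were raised or nodular, or came with an enlarged spleen, enlarged lymph nodes or other signs of illness.

It's worth noting the patch in your donor records, as you'll probably see it again in this strain. If anyone wants confirmation, fix the next pigmented tip in formalin: melanin stains with Fontana-Masson and disappears with melanin bleach, whereas iron from old bleeding stains with Perls' Prussian blue. You don't need that before going ahead with your lymphocytes.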